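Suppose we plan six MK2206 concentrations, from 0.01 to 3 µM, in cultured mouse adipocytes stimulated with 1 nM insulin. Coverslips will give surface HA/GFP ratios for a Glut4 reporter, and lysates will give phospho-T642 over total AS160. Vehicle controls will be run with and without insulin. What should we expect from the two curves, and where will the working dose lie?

Read the working dose from the translocation curve. The reason follows from what each measurement contains.

Each signal consists of a basal level B plus an insulin-driven increment. With vehicle, insulin raises it to I, so the full increment is I − B. At dose d, the signal is S(d), and the surviving fraction is

R(d) = [S(d) − B] / (I − B).

Call this G(d) for Glut4 and P(d) for phosphorylation, measured in the blot's linear range. A complete block means G = 0 within error. Substituting P = 0 gives the same dose only if both curves reach zero together, and nothing in the formula requires that.

Indeed, in these cells G can reach zero while P remains positive, for reasons unknown. Further drug then adds no further block. Laboratories obtain differing results, so plot both to learn whether yours separate.

G = 0 does not identify the drug's target. To claim Akt specificity, also require rescue at that dose by Akt2-W80A, which resists up to 1 µM. Select the smallest d at which G reaches zero, whatever P remains.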